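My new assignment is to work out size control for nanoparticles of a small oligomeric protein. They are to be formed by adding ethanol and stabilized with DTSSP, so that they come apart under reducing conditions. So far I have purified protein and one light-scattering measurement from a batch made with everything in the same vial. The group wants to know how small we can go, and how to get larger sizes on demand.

I need to treat assembly and fixation as separate events. If they overlap, extra DTSSP may feed growth when I would expect it to cap it. A plausible reason is that proteins pushed together by ethanol become linked before they can part.

To find the small end, I will desolvate crosslinker-free protein at 3 mg/mL with four volumes of ethanol. I will collect the pellet, redisperse it by sonication in amine-free buffer, and fix it there with 5 mM DTSSP for an hour at 4 °C before quenching and washing. Poor recovery would warn me that the cores dissolve and need a minimal early dose.

For bigger particles, I will step up the DTSSP present during desolvation. I will record molar excess per subunit as mM DTSSP times subunit kDa, divided by mg/mL protein.

How widely this behavior holds is unknown, so I need my own replicated curve, measured in one buffer. Two extra ethanol ratios, one on either side, will show whether solvent deserves more attention.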